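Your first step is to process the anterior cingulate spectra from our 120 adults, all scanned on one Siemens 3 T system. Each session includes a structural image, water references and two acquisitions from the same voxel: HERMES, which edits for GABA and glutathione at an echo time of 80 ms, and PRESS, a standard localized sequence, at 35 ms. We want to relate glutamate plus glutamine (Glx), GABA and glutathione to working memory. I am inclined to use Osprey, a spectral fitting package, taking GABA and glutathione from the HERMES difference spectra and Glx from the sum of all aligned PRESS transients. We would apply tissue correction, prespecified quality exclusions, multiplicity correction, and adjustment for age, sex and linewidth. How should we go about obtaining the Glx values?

The choice of acquisition comes down mostly to how much Glx signal survives. With a glutamate T2 of roughly 180 ms, about 82% remains at 35 ms, against 64% at 80 ms, and the coupled multiplets lose further intensity as they dephase at the longer echo time. HERMES does contain Glx, but its co-edited signal also depends on editing efficiency. PRESS is therefore the more direct source, and Glx, at around 10 to 15 mM, should be comfortably measurable.

Summing the transients could blur the spectrum if the frequency drifts, particularly after gradient-heavy imaging. A few hertz of drift would matter beside a linewidth of perhaps 5 to 8 Hz, but alignment should reduce the residual to a fraction of a hertz. That adds negligible broadening, while noise averages down with the square root of the number of transients. Ordinary PRESS has no editing steps to separate, so all the aligned transients belong together.

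Overlap is the next consideration. Glutamate and glutamine resonances near 2.4 ppm lie only about 12 Hz apart at 3 T, with multiplets wider than that gap. Their fitting errors tend to oppose each other, however, so the sum you want is more stable than the split. Macromolecules also lie underneath at short echo time, but Osprey models them, and any shared offset on one scanner would leave your associations unchanged. Your quality exclusions and linewidth adjustment address much of the remaining variation in fit quality.

Finally, cerebrospinal fluid contributes water but almost no Glx, so a voxel containing 20% fluid rather than 10% would read over a tenth lower. That could rival real differences between people, but your structural images and tissue correction already deal with it.

I am confident you can go ahead as planned. Fit the aligned, summed PRESS data in Osprey with the matching Siemens 35 ms basis set, and take tissue-corrected, water-scaled glutamate plus glutamine as Glx, with GABA and glutathione coming from the HERMES difference spectra.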